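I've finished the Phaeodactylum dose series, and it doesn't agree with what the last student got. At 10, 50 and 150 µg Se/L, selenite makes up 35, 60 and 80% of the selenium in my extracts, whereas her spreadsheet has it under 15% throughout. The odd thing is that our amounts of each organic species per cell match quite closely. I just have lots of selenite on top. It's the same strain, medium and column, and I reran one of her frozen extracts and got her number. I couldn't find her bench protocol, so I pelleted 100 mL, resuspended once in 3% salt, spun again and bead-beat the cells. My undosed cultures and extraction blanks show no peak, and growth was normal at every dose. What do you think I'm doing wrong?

My best bet is that selenite from the medium is surviving your single wash, either trapped in the pellet or stuck to the cells. That would rise with dose while leaving the organic species unchanged, and your blanks wouldn't reveal it. Plain saline can leave bound selenite behind, and phosphate helps remove it, probably by competing for surface sites. She may simply have washed more thoroughly.

Try three washes in ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. To check this suits Phaeodactylum, split a 150 µg/L culture and wash portions one, three and five times, with and without phosphate. Resuspend fully in 10 to 20 mL each time, spin, remove all the liquid and change tubes before bead-beating. Analyse the rinses too, but judge by the extracts, since bound selenite may never enter a saline rinse. If selenite falls while the organic species hold steady, adopt the washing at which it levels off lowest. If both fall, you're losing or breaking cells.

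Also spike a chilled, undosed culture and harvest it immediately by your current method. With so little time for uptake, its selenite estimates the carryover, though it may miss slower binding.

If that control is clean and even phosphate changes nothing, the selenite may be inside the cells. Compare harvest ages and test a spiked extract through freezing and storage, since hers could have lost selenite before it was first measured.

Your organic results should still be usable per cell, but hold off reporting the percentages.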